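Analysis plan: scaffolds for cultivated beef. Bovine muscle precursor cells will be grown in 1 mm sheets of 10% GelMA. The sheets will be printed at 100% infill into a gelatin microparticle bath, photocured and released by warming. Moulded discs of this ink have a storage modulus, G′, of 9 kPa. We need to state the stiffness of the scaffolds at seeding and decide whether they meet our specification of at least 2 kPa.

Entering 9 kPa would pass a scaffold that probably fails the specification. So would correcting for modest dilution and porosity, which gives about 3 kPa. Bath-printed GelMA can be more than ten times softer than the same ink cast, probably because bath particles become trapped and melt out, leaving pores throughout. Full infill sets the toolpath and does not prevent this.

**Provisional value.** We will divide cast G′ by 15–20, giving 0.45–0.6 kPa. This will be labelled an order-of-magnitude estimate, and the sheets may be softer still.

**Primary outcome.** Acceptance will depend on G′ measured in printed sheets after bath removal. We will test 8 mm punches alongside castings from the same ink, using sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. The measured ratio of cast to printed G′ will replace the provisional divisor.

**Uncertainty.** We will make three independent print batches, record extrusion pressure and report the spread between batches. Castings are more consistent than prints, so their spread would understate our uncertainty.

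**Supporting outcome.** After a day in culture medium at 37 °C, we will calculate swelling as wet mass divided by freeze-dried mass. Phosphate-buffered saline will be avoided because it can overstate swelling. A ratio about twice that of castings would be consistent with severe softening. We will not convert it to modulus by concentration-squared scaling, which would imply only a fourfold loss.

**Follow-up.** We will remeasure cell-laden sheets during culture, since vigorous growth can soften them within a week. Any change of supplier, lot or bath will prompt a new comparison.

**Limitations.** The divisor rests on narrow evidence and may not suit our formulation. Dilution and reduced curing may contribute alongside pores. Our results will describe bulk stiffness, which may differ from what an individual muscle cell experiences.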